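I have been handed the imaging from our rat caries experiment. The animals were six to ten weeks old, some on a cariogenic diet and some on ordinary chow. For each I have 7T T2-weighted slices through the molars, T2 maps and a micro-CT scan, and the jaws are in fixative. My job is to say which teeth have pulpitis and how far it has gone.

My instinct is to call a bright horn beneath a lesion edema. But sound horns at this age are nearly always bright without inflammation, and moderate caries looks similar. That criterion would flag almost every healthy molar. Ranking by peak signal won't help either, because advancing inflammation widens the bright area without detectably raising its peak.

So I'll stage lesions on micro-CT as middle-third, inner-third or exposed, and map normal brightness in age-matched sound teeth. Then I'll follow each pulp through adjacent slices. Brightness confined to the horn gets recorded as indistinguishable from normal. Brightness extending through the coronal pulp suggests spreading inflammation. A focal dark zone at an exposure suggests the most severe inflammation.

For a number, I'll divide the local pulp maximum beneath the lesion by the deep masseter maximum in that slice, after checking muscle stability on the T2 maps. I expect a drop only at exposures.

The evidence for these patterns is thin, so I'll check that held-out sound teeth read negative and compare with CD43 and CD68 staining. Early pulpitis will have to come from those sections.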